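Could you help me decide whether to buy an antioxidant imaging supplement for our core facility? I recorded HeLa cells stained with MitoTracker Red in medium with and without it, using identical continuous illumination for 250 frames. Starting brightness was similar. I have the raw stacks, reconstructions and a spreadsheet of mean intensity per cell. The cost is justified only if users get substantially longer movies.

A quick answer from that spreadsheet could favor whichever medium lets more dye escape. Under illumination, MitoTracker Red can pass from damaged mitochondria into the endoplasmic reticulum (ER) and still emit. Per-cell intensity then exaggerates usable recording time and may even increase early on.

Base the purchase on what the mitochondria keep:

1. Generate a new Otsu mask for each frame from a lightly smoothed copy. Stop wherever masks admit ER or lose faint mitochondria.
2. On unsmoothed, averaged raw images, take the means of the mask (M), cytoplasm beyond a slightly expanded mask (O), and cell-free background (B).
3. Divide M − B by its first value and overlay the similarly normalized cell curve. Compare the media on frames to 80% mitochondrial retention and on final retention.
4. Follow (O − B)/(M − B) for stray signal, checking any increase against an ER marker.
5. Separately, count frames until reconstructed mitochondria are a quarter wider at half maximum.

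Buy if mitochondrial signal lasts substantially longer without earlier leakage or swelling. The masking is only a working recipe, so make sure the advantage persists with slightly different thresholds.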